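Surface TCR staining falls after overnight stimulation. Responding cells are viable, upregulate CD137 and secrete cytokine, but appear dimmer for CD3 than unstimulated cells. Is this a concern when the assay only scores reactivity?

No, this is expected. Engaged TCR/CD3 complexes are internalized and degraded, so responding cells commonly look dimmer after overnight stimulation, especially with strong or abundant antigen. With good viability, CD137 upregulation and cytokine secretion, the drop supports your reactivity call, and there is no need to change the stimulation.

The one practical risk is losing the strongest responders during gating.

- Draw the CD3 gate generously enough to include dim cells, or gate live singlet lymphocytes on CD4 or CD8. The coreceptors can also fall somewhat, so leave room there too.
- Plot CD3 against CD137 on all live singlets in a strongly stimulated well. If the CD137-positive cells fall within your usual gate, you are fine. If they spill below it, widen the gate for all samples and reanalyze the existing files.
- If you identify engineered cells with a mouse TCR constant region antibody or a multimer, expect that staining to fall as well. Measure the receptor-positive fraction in a parallel unstimulated well, or use an independent transduction marker if the construct has one.
- If a wider gate lets in target cells, label them with a tracking dye before coculture, or use CD45 to exclude nonhematopoietic targets.

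Keep scoring reactivity by the percentage of CD137-positive cells and cytokine release over a matched negative control, ideally irrelevant peptide or antigen-negative targets. You would only need to work around the downregulation to compare receptor expression or sort by multimer. For those purposes, use unstimulated cells or rest them for several days without antigen.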